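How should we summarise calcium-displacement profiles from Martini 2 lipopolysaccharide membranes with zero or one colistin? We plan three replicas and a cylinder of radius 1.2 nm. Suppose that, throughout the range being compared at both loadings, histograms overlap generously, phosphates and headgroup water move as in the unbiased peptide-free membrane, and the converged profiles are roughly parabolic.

Gaps between windows would be the common concern, but your overlap disposes of that. Comparing at equal coordinate values also presumes equal physical states, since otherwise a state change passes for a binding change. In this model, depletion can freeze the headgroup region, earlier with colistin, and may flip the apparent effect.

But that requires lost mobility, which is what density maps and phosphate fluctuations are used to detect. On your supposition, both systems keep their baseline motion, so the ordinary reading applies.

Fit each replica near its minimum to F = k(ξ − ξ₀)² + c, where ξ is calcium density and ξ₀ its preferred value. Report mean k with its uncertainty across replicas, and read a smaller k as easier displacement within that range.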